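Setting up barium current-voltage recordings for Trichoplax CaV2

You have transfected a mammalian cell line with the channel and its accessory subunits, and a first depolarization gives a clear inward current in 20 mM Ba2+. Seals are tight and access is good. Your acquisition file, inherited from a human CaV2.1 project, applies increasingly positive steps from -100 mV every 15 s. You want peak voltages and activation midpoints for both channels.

**Problem to expect:** Ba2+ currents through Trichoplax CaV2 get smaller with each successive pulse. The inherited file will under-read the later steps, probably pulling both the peak and the midpoint negative. The loss resembles rundown or accumulated inactivation, but replacing cells will not cure it, and it persists with 60 s rests at -100 mV.

**Remedy:** Add a hyperpolarizing prepulse to every sweep.

1. Collect a short baseline at -100 mV.
2. Go to -200 mV for 50 ms. This is the step that stops the decay.
3. Jump straight to the test potential, spanning -50 to +80 mV over the series. Try 200 ms, and lengthen it if the current has not peaked.
4. Return to -100 mv for 30 s. Shorten this wait only if repeated responses remain constant, because ordinary recovery from prolonged inactivation is also slow.
5. Apply the same prepulse to human CaV2.1. It should have no effect there, and it keeps the conditions matched.

**Confirmation:** Deliver repeated steps to +10 mV with and without the prepulse, in Ca2+ and then in Ba2+. Choose cells with around 100 pA of Ca2+ current to limit voltage error as the current grows. Plot peak amplitude against pulse number. The prepulse should flatten the Ba2+ plot without altering the Ca2+ plot. Once currents are stable, expect the Trichoplax curve in 20 mM Ba2+ to peak around 0 mV, with half-activation around -10 mV.

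**If leak increases:** The prepulse can strain the seal. Exclude sweeps recorded after the seal deteriorates.

**If the decline continues:** A loss that survives the prepulse or appears in both ions probably has a different cause. Double the interval to test for accumulated inactivation, and use a Ba2+-only bath to exclude effects of mixing with Ca2+.

**Limits:** The mechanism has not been identified, and these settings work but may not be optimal.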